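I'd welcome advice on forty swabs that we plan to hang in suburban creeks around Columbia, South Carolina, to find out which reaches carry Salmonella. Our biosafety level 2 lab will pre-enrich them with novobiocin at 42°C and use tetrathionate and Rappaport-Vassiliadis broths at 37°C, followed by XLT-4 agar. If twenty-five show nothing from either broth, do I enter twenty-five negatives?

Empty plates arise both when Salmonella is absent and when the broths fail to recover it. In southeastern creek swabs cultured your way, such failures can hide around a fifth of the positives or more.

Save the pre-enrichments. Try refrigerating them, although the ideal storage is still an open question. Streak those twenty-five directly onto XLT-4, incubate at 37°C for 24–48 hours, purify suspect colonies, and confirm them by agglutination with Salmonella antiserum. Move every confirmed swab into your positive column, and enter the remainder as not detected.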